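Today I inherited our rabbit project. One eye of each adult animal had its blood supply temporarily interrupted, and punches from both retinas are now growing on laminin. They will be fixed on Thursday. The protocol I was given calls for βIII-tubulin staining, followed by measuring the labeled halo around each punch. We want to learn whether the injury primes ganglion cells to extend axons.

I should add GFAP and a nuclear stain on Thursday, and count only GFAP-negative axons. Ischemia can send more Müller cells and astrocytes out of the tissue, some carrying βIII-tubulin, so the halo could widen without a single extra axon.

With the slides coded, I will image all the way around equally sized punches and score thin, unbroken, tubulin-positive fibers lacking GFAP where they pass 200 µm from the edge. Shape and nuclei alone won't protect me, because a long glial process may show no nucleus. Where an axon seems to ride on such a process, I will take confocal sections, since masking out GFAP would discard it.

I will average five to eight attached punches per retina and compare each rabbit's two eyes. Glial spread gets its own number, GFAP area outside the punch divided by punch area, alongside a tally of double-positive cells.

The evidence for this problem is limited and comes from rats. My own co-stained images will have to show how much of the rabbit halo is glial.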